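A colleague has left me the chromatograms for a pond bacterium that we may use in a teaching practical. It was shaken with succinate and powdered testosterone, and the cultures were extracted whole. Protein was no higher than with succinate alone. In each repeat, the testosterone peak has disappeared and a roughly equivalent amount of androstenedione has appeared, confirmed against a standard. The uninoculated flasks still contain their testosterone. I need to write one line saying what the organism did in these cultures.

Does the lack of extra protein make me suspect delivery? It would if the testosterone had sat untouched, since some strains act on a given steroid only with the right carrier. I would then try methyl-β-cyclodextrin and tyloxapol separately before calling it negative. But all the testosterone became product, and only where cells were present, so it plainly reached the enzymes. I can score these flasks as they stand. My line will read: "With succinate and no carrier, the isolate transformed testosterone to accumulating androstenedione, with no additional growth detected."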